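To learn whether a drug's effect requires two BRAF kinase molecules to pair, pharmacologists mutate the surface between them. That mutation also weakens the binding of certain drugs, probably because surface and drug pocket change shape together. Pairing then receives too much credit, as any function can when the tool for removing it removes something else.

**Exercise**

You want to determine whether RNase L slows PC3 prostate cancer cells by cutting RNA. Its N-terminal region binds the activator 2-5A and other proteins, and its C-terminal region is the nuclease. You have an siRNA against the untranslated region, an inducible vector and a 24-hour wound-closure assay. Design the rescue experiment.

**Solution**

Any construct you choose must silence one function among several connected ones. An active-site substitution resembles the BRAF interface mutation, and protein contacts might suffer as drug binding does. Fast closure would then overstate the need for cutting. Indeed, well-expressed, nuclease-dead R667A can leave migration high, while inactive Y312A restores restraint, though this evidence rests on one rescuing mutant.

Use different mechanisms of inactivation from the outset. Deplete the endogenous protein, then induce equal levels of wild type, R667A, Y312A, which alters one activator contact, and fragment 1–335. Measure 2-5A-triggered ribosomal RNA cleavage in cells lacking endogenous activity, and ideally in your depleted PC3 cells. Tabulate cleavage against rescue, giving one verified inactive rescuer more weight than several failures.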